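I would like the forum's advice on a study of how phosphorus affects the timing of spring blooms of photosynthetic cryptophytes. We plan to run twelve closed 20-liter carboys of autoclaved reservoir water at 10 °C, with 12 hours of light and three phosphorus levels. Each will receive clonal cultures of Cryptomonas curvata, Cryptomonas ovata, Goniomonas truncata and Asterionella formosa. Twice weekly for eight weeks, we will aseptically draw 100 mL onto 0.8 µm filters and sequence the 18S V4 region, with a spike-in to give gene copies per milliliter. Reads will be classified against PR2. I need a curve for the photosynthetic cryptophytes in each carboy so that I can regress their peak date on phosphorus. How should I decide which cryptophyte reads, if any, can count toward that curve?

Can I count everything labeled as a cryptophyte? No, because Goniomonas truncata has no plastid and eats bacteria. Its abundance could follow bacteria introduced with the cultures, so including it might shift the peak.

Can I then count Cryptomonas as a genus? It includes colorless, nonphotosynthetic lineages, which would matter in a reservoir sample. Here, however, the water is autoclaved, the carboys are closed, and both inoculated species are photosynthetic. A read resolved only to genus is therefore still informative. Could DNA from the original water mislead me? Autoclaving degrades it heavily, and any remnant cannot multiply into a bloom.

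Does each Cryptomonas cell carry only one kind of 18S? It also has a nucleomorph, the remnant nucleus of its red algal symbiont, with its own divergent ribosomal genes. Your primers may amplify these, and PR2 labels nucleomorph sequences separately. Adding them would count the same cells through a second marker, so I would keep only host nuclear reads.

Could handling distort the timing? Sampling removes 2 × 8 × 100 mL = 1.6 liters, or 1.6/20 = 8% of each carboy, equally across treatments and without dilution. Both species are far larger than the 0.8 µm pores. An Asterionella bloom would depress their share of reads, but the spike-in corrects for that.

What about gene copies per cell? A constant number cannot move a species' peak. Differences between the two species could weight their summed curve toward one, and phosphorus might alter copies per cell somewhat, so the date is strictly that of peak gene abundance. I would expect bloom-sized changes in cell number to dominate.

I would sum the spike-in-scaled nuclear reads assigned to Cryptomonas, including those resolved only to genus, and exclude Goniomonas and nucleomorph reads. Any abundant variant classified only as a cryptophyte should count only if it matches one of your two Cryptomonas clones. I am highly confident that this curve will represent the photosynthetic cryptophytes in each carboy.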